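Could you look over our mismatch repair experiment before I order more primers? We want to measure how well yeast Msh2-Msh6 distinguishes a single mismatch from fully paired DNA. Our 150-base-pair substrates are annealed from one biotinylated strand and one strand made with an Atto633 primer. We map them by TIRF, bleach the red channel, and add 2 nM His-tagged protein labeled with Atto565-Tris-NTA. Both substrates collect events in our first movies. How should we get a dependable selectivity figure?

Order the Atto633 primer with an NdeI site about six bases from its 5′ end, so you can clip off the dye after mapping and before adding Msh2-Msh6. Your two labels have been reported to stick together. That would mimic binding on both substrates, understate selectivity, and escape off-target subtraction. Your bleaching step leaves dye remnants that might stick too.

Make sure the site is unique, fully paired, and well clear of the mismatch and its flanks. In a pilot, find the digestion time at which spot loss levels off relative to a chamber without enzyme, then stain to confirm that the DNA stays put.

For the measurement, load and map each substrate in turn in the same field, with beads and as little light as possible. Digest with the lasers off and the stage untouched. Wash thoroughly, realign on the beads, and drop any spots still red. Start the movie, inject protein, and compare binding at the two sets of coordinates.

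The size of this sticking has not been established, so try labeled protein and free label on cut and uncut fully paired DNA. If they behave alike, skip the digest.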